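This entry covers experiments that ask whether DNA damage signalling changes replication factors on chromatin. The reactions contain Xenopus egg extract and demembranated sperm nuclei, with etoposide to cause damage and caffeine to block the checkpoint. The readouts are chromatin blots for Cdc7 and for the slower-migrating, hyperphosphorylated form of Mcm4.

Most people would mix everything at once. Stagger the additions instead.

1. Add etoposide about 30 minutes after sperm, once nuclei are visible. Given together with sperm, it traps topoisomerase II on decondensing chromatin, stunts nuclei and lowers bound Cdc7 independently of the checkpoint.
2. Interpret caffeine rescue cautiously. Cdc7 is normally in excess, so losing the Mcm4 shift after time-zero dosing probably requires both reduced Cdc7 and checkpoint-driven dephosphorylation.
3. Compare early and late dosing yourself, with and without caffeine, because results vary between laboratories.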